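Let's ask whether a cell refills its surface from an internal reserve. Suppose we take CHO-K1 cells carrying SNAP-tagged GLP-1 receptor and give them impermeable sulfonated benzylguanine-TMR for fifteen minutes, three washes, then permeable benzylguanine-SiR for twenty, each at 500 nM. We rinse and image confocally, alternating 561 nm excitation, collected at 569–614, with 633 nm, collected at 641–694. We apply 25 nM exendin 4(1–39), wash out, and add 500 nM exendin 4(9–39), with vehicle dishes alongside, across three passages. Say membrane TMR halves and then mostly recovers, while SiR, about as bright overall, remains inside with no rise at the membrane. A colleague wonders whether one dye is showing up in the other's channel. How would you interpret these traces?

Your colleague's question turns on whether these cells meet the conditions that ordinary two-colour imaging assumes. That method was largely worked out on fixed specimens, and it relies on separable spectra, comparable brightness and little movement between exposures. You have the first two, and receptor redistribution over minutes is slow compared with switching lasers.

TMR is barely excited at 633 nm, so its red emission tail has little chance to enter the SiR image. SiR absorbs weakly at 561 nm but emits almost nothing at 569–614 nm. With similar brightness, I would expect leakage of roughly a percent or less, whereas mimicking a halving and recovery would take tens of percent. Your images also check this themselves: the bright TMR membrane has no SiR counterpart, and SiR that stays inside cannot create a TMR recovery at the edge. Singly labelled dishes would document that easily.

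Sequential labelling also assumes that the first dye fills the surface sites and that the second marks receptors inside. Substantial leftover surface sites would give a SiR rim from the outset, which you don't see. Some internal SiR could be retained free dye, which untagged CHO-K1 cells would reveal. It would have to account for most of the signal to hide a reserve, which is unlikely in a well-expressing line with a dye that brightens on binding.

I would read the traces as agonist-driven internalisation of the original surface receptors, followed by recycling of most of those same receptors once agonist is removed and the antagonist blocks restimulation. Provided the vehicle dishes stay steady, the TMR recovery shows their return, because only receptors exposed during the first labelling carry that dye. The pre-existing internal pool makes no detectable contribution to refilling under these conditions. Receptors made after labelling would be invisible, so the conclusion applies to the two pools you marked.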